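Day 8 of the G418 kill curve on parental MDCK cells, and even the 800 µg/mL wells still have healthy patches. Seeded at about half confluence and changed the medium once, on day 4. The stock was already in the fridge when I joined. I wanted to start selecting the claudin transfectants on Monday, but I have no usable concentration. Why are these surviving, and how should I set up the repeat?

Most likely the cells were too dense. MDCK seeded at half confluence form a monolayer within a day or two, and G418 kills crowded, slowly dividing cells poorly. The stock is the next suspect: G418 keeps well refrigerated, but you don't know its age or whether it was corrected for potency. Day 8 is also early, as complete killing often takes 10 to 14 days.

Repeat with fresh G418, calculated as active drug. Seed a 24-well plate at about 10% confluence, roughly 10,000 cells per well, and next day add 0, 200, 400, 600, 800, 1,000 and 1,400 µg/mL in triplicate. Give the last three wells the old stock at 800, which will tell you whether it was at fault. Replace the medium every two to three days, and choose the lowest dose that kills everything by day 10 to 14.

Meanwhile, trypsinize a surviving 800 well and replate it sparsely in the same dose. If those cells die, density was the problem.

Ideally, delay the transfection or freeze the transfectants until you have the result. If Monday is fixed, split them 1:10 and 1:20 into fresh G418 at 800 µg/mL, a reasonable dose for MDCK, and freeze a backup. Treat a parental dish identically, and only trust colonies once that dish is clear.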